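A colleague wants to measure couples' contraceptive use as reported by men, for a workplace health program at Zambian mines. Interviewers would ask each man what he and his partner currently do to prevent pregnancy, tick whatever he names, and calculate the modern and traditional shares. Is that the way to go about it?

A quick tally could mistake unmentioned methods for unused ones. Among women at selected sites in four African countries, describing and asking about each method usually lifts reported modern use a few points, and can double implant and injectable reports. Results vary between labs, so for Zambian men this is a risk to check.

Pilot those prompts after the open question. Extra reports may be real or false, so, with the partners' own private consent, compare clinic confirmation of prompt-only and volunteered implants and injectables. Report spontaneous and prompted figures under both most-effective-method and any-use coding.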